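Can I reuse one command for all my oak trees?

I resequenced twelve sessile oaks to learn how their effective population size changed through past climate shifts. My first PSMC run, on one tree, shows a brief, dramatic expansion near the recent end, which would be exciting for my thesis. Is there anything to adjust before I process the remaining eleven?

Most people would split the first time interval, see whether that peak disappears, and apply the new setting to every tree. However, splitting can erase a false peak in one oak and create one in another.

Run each tree with `-p` set to `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, changing nothing else. Always include the unsplit version, since both split versions can share an artifact. Then keep, tree by tree, whichever pattern minimizes single intervals standing far above their neighbors. Leave broad rises alone, and report each choice.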